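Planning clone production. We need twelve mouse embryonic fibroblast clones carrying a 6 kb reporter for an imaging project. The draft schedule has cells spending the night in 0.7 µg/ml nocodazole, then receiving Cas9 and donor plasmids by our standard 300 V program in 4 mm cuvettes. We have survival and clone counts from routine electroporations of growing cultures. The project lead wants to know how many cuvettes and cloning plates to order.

1. Set the old counts aside. Overnight nocodazole makes fibroblasts much more sensitive to pulsing, so 300 V may kill most and leave your plates nearly empty.
2. If you keep the arrest, limit it to 15 hours and start at 250 V, with two 10 ms square pulses 10 seconds apart. Roughly four fifths may then survive.
3. Pilot 225, 255 and 300 V on arrested cells, because tolerance varies. Divide next-day live counts by those of an equally seeded, arrested, unpulsed control. Keep the voltage giving the most live transfected cells.
4. Also try untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette, plating them drug-free. Pretreatment adds little knock-in, whereas this may roughly quadruple it. Include matched DMSO, since the evidence rests on one reporter line and other labs' results are mixed.
5. After about ten days, begin confirming clones by PCR and sequencing across both junctions, because resistance can mislead.
6. Divide twelve by the confirmed clones per cuvette, round up, and order plates to match, with spares.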